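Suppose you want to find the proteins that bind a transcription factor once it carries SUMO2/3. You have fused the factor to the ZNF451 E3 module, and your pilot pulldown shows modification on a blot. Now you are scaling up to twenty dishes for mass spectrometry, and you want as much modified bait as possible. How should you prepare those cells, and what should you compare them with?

You may be reaching for MG132. Leave it out, because it can give you less modified bait, probably by stranding the cell's SUMO2/3 on other proteins. Compare your untreated fusion with a version mutated in both SUMO-interacting motifs. Mutate just one, and your control may still get modified and capture the very partners you want. Labs have had mixed results with the inhibitor, so before scaling up, try wells with and without it. Divide SUMO2/3 signal by tag signal in each pulldown, and use the drug only if it wins.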